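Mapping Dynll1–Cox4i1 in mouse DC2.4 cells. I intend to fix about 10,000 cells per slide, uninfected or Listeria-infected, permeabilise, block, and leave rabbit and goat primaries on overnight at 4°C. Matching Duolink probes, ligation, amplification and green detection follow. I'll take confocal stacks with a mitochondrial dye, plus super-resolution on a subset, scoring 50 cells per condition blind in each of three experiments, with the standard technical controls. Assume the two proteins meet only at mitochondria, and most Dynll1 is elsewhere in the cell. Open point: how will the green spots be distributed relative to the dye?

Let's follow a Dynll1 molecule. In the living cell it is probably away from mitochondria, working with dynein or another partner. Fixation crosslinks it where it stands, so it cannot wander over to Cox4i1 during the overnight incubation. After permeabilisation it picks up an antibody and a probe, but we get a DNA circle only if the other probe lies within roughly 40 nm. The large pool elsewhere therefore stays dark, while a molecule beside Cox4i1 grows a tethered ball of fluorescent DNA.

Could we get spots without a true pair? Stray antibodies or probes can land together, and abundant Dynll1 gives a misplaced Cox4i1 antibody some chance of finding a neighbour. To change the map, though, these events would have to rival the real ones. With blocking, working antibodies and the requirement for two probes, we expect a sparse background, and our technical controls will show much of it. We have no particular reason to expect it to dominate.

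Now let's take the mitochondrion's view. Listeria can fragment it and lower its membrane potential, which may weaken uptake of a potential-dependent dye. The dye must then survive fixation and detergent, so we use a fixable one, such as MitoTracker Red CMXRos, loaded while the cells are alive. Mitochondria would have to become effectively invisible for real spots to look cytosolic. Some dimming is more likely, and we can see that directly in the stacks.

So we expect the green spots to lie mostly on or immediately beside the dye-labelled mitochondria in both conditions, with only a few elsewhere. They will be discrete dots along the network, or on its fragments after infection. Each amplified product is a few hundred nanometres across, so super-resolution may show spots overhanging or slightly offset from the dye, which still fits a mitochondrial origin. The map follows where the proteins meet, regardless of where most Dynll1 lives.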